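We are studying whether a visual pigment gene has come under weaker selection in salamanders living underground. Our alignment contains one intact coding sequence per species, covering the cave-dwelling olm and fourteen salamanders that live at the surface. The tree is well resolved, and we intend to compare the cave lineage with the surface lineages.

Each branch accumulates substitutions under its own selection, and RELAX summarizes the test branches with one exponent: ω(test) = ω(reference)^K, where ω is dN/dS. When those branches span several subclades, one can dominate K and conceal an opposite shift in another, so each needs testing separately.

Here the olm contributes a single terminal branch, so no lineages are pooled. Run the ordinary test with that branch as test and the surface branches as reference. A significant K < 1 supports relaxation. One branch offers limited power, so a nonsignificant result is inconclusive.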